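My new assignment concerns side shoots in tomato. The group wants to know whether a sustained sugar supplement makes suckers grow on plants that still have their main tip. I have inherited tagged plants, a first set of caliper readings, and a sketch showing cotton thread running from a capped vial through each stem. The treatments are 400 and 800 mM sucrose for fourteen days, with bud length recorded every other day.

The thread worries me. From about 300 mM upward, sugar can turn to crystals along a wick, even one shielded from drying. Evaporation is the presumed cause, and switching species will not remove that. I would be plotting growth against doses the plants might never have received. Weaker solutions would answer a different question, so the cotton has to go.

Tomato has compound leaves, which lets me try feeding through their central stalk, the rachis.

1. I will make sucrose at 137 and 274 g/L and stake a full 1.5 mL tube next to the leaf at each tagged node.
2. I will leave only the two basal leaflets, cut the rachis tip, and submerge it immediately to keep air out.
3. I will replenish the solution before the tip is exposed, weighing tubes against a plant-free evaporation blank.
4. On day seven, or earlier if uptake stops, I will remove a further 0.5 cm and resubmerge the tip straight away.

This approach comes from a single rose cultivar, so I need a pilot lasting the full two weeks. I will include about 3% of the sucrose as ¹³C-sucrose and harvest the bud-bearing internode and those on either side on days four and eight. With R as the ¹³C:¹²C ratio, δ¹³C (‰) is (R/0.0112372 − 1) × 1000. Enrichment over water-fed plants will show stem delivery, while bud import needs separate bud samples. Tube weights will cover the remaining days.

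I also need rachis-fed mannitol at matching osmolarities, after checking that it is a suitable control in tomato. For a positive control, I will pilot wick-fed benzylaminopurine at 50–500 µM. If sugar gets in and responsive buds still stay put, I will report that for our light level only.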